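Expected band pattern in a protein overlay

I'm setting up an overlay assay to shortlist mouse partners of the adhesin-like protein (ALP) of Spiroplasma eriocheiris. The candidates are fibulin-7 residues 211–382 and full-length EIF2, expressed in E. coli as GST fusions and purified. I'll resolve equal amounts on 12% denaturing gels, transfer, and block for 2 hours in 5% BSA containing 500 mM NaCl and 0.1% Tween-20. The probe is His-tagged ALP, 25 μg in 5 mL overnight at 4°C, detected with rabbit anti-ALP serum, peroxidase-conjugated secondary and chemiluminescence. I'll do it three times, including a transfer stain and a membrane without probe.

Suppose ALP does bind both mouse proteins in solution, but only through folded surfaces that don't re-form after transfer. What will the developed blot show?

An overlay reports only binding that survives SDS, transfer and whatever refolding happens on the membrane. You have supposed that the necessary surfaces don't return, so neither mouse protein can retain ALP. That is plausible for fibulin-7 in particular, whose disulfides would be broken by a reducing sample buffer. The remaining question is whether something else could produce a band in the same place.

ALP could bind the GST portion, giving signal at both fusion positions that disappears when the probe is omitted. Your present controls wouldn't distinguish that from a real interaction. However, it would need enough affinity for blotted GST to survive washing, and nothing here suggests that ALP has any. Your probe is only 5 μg/mL, and the BSA and detergent discourage weak sticking, so I think this is unlikely. A GST-only lane is still a cheap way to make any positive interpretable.

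The rabbit serum could also recognise co-purified E. coli proteins, or GST itself if the immunogen carried that tag. With purified targets, I would expect faint background at most unless the immunogen was a GST fusion. Either kind of band would also appear on your membrane without probe, provided that it receives both antibodies.

I expect an essentially blank blot, with no ALP-dependent band for either candidate in any of the three runs. The transfer stain will still show the fibulin-7 fusion at roughly 45 kDa and the EIF2 fusion at its subunit's mass plus 26 kDa. This would be a false negative for binding in solution, so don't drop either candidate because of it. Spot some ALP on the membrane to show that detection works, and test the folded proteins by GST pull-down alongside GST alone.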